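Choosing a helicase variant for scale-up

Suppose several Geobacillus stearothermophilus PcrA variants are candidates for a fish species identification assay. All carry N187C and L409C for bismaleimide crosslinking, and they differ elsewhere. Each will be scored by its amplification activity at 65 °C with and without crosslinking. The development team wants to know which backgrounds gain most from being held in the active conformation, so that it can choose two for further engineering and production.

Treat every untreated variant as at least partly locked. These cysteines spontaneously form a disulfide that holds the active conformation, so a simple treated-to-untreated ratio can penalize a variant for having locked itself. Assuming that activities add linearly and both locks work equally well, a locked fraction f caps the ratio at 1/f. A half-locked candidate could score no more than two.

1. Divide one preparation of each variant in two, so that batch variation stays out of its ratio.
2. Reduce one portion, remove the reductant and add bismaleimide at once. The reagent needs free thiols, and delay lets them reoxidize.
3. Assay both portions at the same limiting concentration, because excess helicase can conceal activity differences.
4. Run each in 0, 10, 50 and 100 mM fresh dithiothreitol (DTT). This step matters most. Untreated enzyme drives amplification in routine 10 mM DTT, and near 65 °C inhibition takes more than roughly 50 mM.
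5. Choose the dose that most inhibits the untreated portion while sparing its partner. High DTT breaks the disulfide but largely spares chemically crosslinked enzyme. Where no dose separates them, try a single-cysteine version as the baseline, since it cannot make the internal bond.
6. For pretreatment, start by trying 100 mM DTT at pH 8 for 30–60 minutes at room temperature. Keep the chosen assay dose in both portions during the reaction, because disulfides can reform.
7. Before recording any sample as fully reduced, acid-quench it and alkylate it under denaturing conditions to preserve its redox state. Examine it by mass spectrometry or on a nonreducing gel with oxidized and reduced standards.
8. Divide crosslinked activity by baseline activity at the chosen dose, so that the score reflects the benefit of locking. Advance the two variants with the largest ratios.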